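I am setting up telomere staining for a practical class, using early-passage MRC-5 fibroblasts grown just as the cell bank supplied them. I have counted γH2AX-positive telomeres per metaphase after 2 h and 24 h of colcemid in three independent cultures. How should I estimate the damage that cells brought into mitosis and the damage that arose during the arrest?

Use the 2 h mean as your estimate of inherited damage. For each culture, subtract it from the 24 h mean to estimate damage acquired during arrest, then report the average difference and its variation across cultures.

This works because mitotic deprotection normally needs about four hours. The early sample can mislead when a shelterin mutation, such as a TRF2 substitution, shortens that interval, and then interphase nuclei must be scored directly. Your fibroblasts are unmodified and have their native shelterin, so the two samples you already hold are enough.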